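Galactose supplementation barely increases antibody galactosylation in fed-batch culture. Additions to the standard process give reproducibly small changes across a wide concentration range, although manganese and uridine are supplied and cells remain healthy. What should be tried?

Try replacing part of the glucose feed with galactose. In CHO cultures, even large additions on top of full glucose can do little, possibly because the sugars compete. Replace 10, 21, 42 and 83% by mass at every feed from about day 4, tracking titer and reducing the share if glucose runs out. This doesn't help every process, so compare with glucose alone and with the same galactose doses on top of full glucose.

If the response stays flat, measure intracellular UDP-galactose with and without supplementation, alongside ammonia and glycans at early, middle and late time points. The results separate these possibilities:

- If UDP-galactose rises but galactosylation stays low throughout, suspect galactosyltransferase capacity. Test transient B4GALT1 overexpression, then engineer the line or choose another clone if it works. First titrate manganese from about 0.1 to 20 µM, since supplied doesn't necessarily mean sufficient.
- If galactosylation falls as ammonia rises, suspect raised Golgi pH. Reduce glutamine and asparagine feeding, control pCO2 and osmolality, and compare pH setpoints from 6.8 to 7.2. Earlier harvest may help too.
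- If UDP-galactose doesn't rise, residual glucose may be competing for uptake. Hold glucose around 1 to 2 g/L while feeding galactose repeatedly.
- If purified antibody loses galactose in spent medium at 37°C, extracellular galactosidase is responsible, and earlier harvest should help. This is less likely with healthy cells.

Check the full glycan profile as well. Abundant Man5 or species missing a terminal GlcNAc indicate an earlier processing block that galactose cannot fix.

If you mainly need highly galactosylated material, treat the purified antibody with β1,4-galactosyltransferase, about 10 mM UDP-galactose and 5 to 10 mM manganese chloride in phosphate-free buffer for one to two days, then repurify.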